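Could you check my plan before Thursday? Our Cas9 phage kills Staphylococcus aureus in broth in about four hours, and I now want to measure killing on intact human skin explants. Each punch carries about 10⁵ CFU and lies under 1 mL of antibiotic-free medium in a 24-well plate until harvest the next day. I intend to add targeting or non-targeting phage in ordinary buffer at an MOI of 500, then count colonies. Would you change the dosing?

Go ahead with buffer. It becomes a concern on skin exposed to air, where a small dose evaporates in about 15 minutes, probably before bacteria can express enough Cas9 and guide. That is when a hydrogel is useful. Your punches remain under medium, so the cells stay hydrated throughout.

Add 5 × 10⁷ particles per well, and include buffer-only wells. At harvest, count bacteria from both tissue and medium so that detachment is not mistaken for death. Report the non-targeting group's mean log₁₀ CFU minus the targeting group's.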